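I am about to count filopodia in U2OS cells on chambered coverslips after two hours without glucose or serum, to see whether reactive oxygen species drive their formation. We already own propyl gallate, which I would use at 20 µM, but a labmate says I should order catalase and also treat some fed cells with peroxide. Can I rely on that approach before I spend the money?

Yes, you can. Catalase in the medium strongly inhibits this response in U2OS cells, and H₂O₂ induces filopodia in fed ones. Your propyl gallate would give you more filopodia than starvation alone, making a peroxide-dependent process look independent of oxidants.

Order the enzyme and starve matched chambers with and without it at 60 µg/mL, adding a heat-inactivated catalase chamber as the protein control. On a separate coverslip, expose fed cells to 0.2 mM H₂O₂ for two hours. Build your conclusion on those treatments and drop propyl gallate from the experiment.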